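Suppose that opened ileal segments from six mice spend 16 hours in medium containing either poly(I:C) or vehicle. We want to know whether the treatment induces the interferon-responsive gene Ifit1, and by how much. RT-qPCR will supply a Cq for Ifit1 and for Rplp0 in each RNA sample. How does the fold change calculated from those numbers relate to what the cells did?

Most people would first lift out each segment and lyse it. But villi detach overnight, so the well holds two sources of transcripts.

Let shed villi supply a share w of baseline target transcripts and respond F-fold, while the wall stays unchanged. The segment alone gives (1 − w)/(1 − w) = 1, however large F is. Its reference gene looks normal too. Pooling everything gives approximately (1 − w) + wF = 1 + w(F − 1), so a hypothetical ninefold response with w = 0.05 reads as 1.4-fold. Only the villi alone give wF/w = F.

The harvest follows from this. Spin the medium and rinses, starting at 500 × g for five minutes at 4 °C, and check a pilot pellet for villi. Lyse pellet and wall separately, since either might respond to a new stimulus.

F can also be larger in villi from segments bearing a Peyer's patch, so pair segments by patch status within each mouse. For each pair and fraction, take ΔCq = Cq(Ifit1) − Cq(Rplp0) and fold change = 2^−(treated ΔCq − control ΔCq). The mice are the replicates.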